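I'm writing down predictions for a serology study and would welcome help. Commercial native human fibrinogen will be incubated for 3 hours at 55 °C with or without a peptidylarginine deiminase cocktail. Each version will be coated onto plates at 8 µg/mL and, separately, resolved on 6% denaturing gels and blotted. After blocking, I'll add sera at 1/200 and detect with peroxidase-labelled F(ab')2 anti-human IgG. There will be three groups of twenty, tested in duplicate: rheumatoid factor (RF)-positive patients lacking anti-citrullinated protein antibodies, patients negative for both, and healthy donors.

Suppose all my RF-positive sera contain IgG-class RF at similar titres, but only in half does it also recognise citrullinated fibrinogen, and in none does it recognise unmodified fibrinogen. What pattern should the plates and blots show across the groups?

The informative quantity is each serum's signal on citrullinated fibrinogen minus its signal on mock-treated fibrinogen. Heating at 55 °C can partly unfold the protein, but both preparations receive it. The F(ab')2 conjugate detects IgG-class RF while offering no Fc for RF to capture.

One background might not cancel between groups. Plasma-derived fibrinogen can carry traces of IgG, which would bind both the conjugate and RF. However, that IgG is present in both preparations, and RF titres are similar, so it should largely cancel within each serum. It would need to approach saturating levels to conceal the difference, which is unlikely for a trace contaminant.

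The deiminase is present in only one preparation, so antibodies against it would not cancel. These mostly accompany anti-citrullinated protein antibodies, making them unlikely to explain more than an occasional positive here.

Finally, blots denature the antigen more thoroughly than plates do. Agreement would fail if recognition required a folded epitope, but citrulline recognition usually depends on short local sequences, and the plate antigen has already been heated.

About ten of the twenty RF-positive sera should therefore react clearly with citrullinated fibrinogen, while the other ten show little or no increase over the mock preparation, despite similar RF titres. Double-negative patients and healthy donors should remain near background, and no group should specifically recognise unmodified fibrinogen. The same ten sera should most likely stain fibrinogen bands only in the citrullinated lanes, at roughly 50 to 70 kDa if the gels are reducing.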